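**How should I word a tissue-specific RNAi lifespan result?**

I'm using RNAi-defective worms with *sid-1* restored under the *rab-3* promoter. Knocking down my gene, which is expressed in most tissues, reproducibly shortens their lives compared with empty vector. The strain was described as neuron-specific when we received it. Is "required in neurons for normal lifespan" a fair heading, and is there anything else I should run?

**Best answer:** That heading goes too far. Expression from *rab-3* constructs can appear in the gut about five days into adulthood, so your result could reflect neurons, intestine or both. Only a few lines support this, so check yours.

1. View a promoter reporter at adult days 1, 5 and 10, using equally old nontransgenic worms to judge autofluorescence.
2. Try *elt-2*, *bli-3* and *unc-112* RNAi for intestinal, hypodermal and muscle responses, with RNAi-competent and unrescued controls. Silencing can occur without visible expression.
3. Above all, quantify fluorescent reporter silencing in neurons and other tissues of old adults. Developmental tests can miss late activity.
4. Test the unrescued mutant likewise, and make sure your RNAi leaves its lifespan alone. This checks residual silencing, but cannot detect transgene leakage.
5. Target your gene using intestinal *nhx-2p::rde-1* rescue. A matching effect makes the gut a plausible explanation without excluding neurons. No effect, with knockdown confirmed, supports neurons.

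Keep your heading if silencing stays neuronal or other tissues are independently excluded. For now, write "required in transgene-expressing cells, potentially including the aging intestine."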